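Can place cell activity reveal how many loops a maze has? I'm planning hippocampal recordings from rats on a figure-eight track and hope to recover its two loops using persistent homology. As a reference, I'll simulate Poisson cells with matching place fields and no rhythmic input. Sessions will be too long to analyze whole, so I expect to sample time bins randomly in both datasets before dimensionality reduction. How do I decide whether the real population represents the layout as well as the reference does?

First establish whether the answer depends on which bins you keep. For rat grid cells in an open field, reduced to six principal components and 1,200 points, random bins give a much weaker torus than the most active vectors. Those vectors conceivably capture more regular patterns at oscillation peaks. Non-oscillating Poisson grid cells instead do better with random bins. Place cells on a track might or might not follow suit, so test your case.

1. Take one session and a simulation matched in cell number, trajectory and mean rates.
2. From each, extract the 15,000 most active population vectors and a few random sets of the same size.
3. Apply identical processing throughout, for example six components and 1,200 points.
4. Score each barcode against the ideal for your maze. A torus requires separate matches in H1 and H2, but your figure eight should have two long H1 bars and no long H2 bar.
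5. Ask whether the recovered layout, or the ranking of recording and model, changes by more than the spread across random sets.
6. If it does, my starting move would be to analyze every dataset both ways, with about 20 draws and simulation runs. That displays the dependence without telling you which selection is more faithful.
7. Include a rhythmic reference. Add cosines at 200 log-spaced frequencies between 1 and 50 Hz, with amplitude 0.25/√f, except for 0.5/√f at 4 Hz and 0.8/√f at 8 Hz. Rectify the sum, multiply all rates by it, and rescale to the original means. For grid cells, this reproduces the recordings' response to selection and improves the match on the most active vectors. See whether it does so for yours.

If both selections support the same conclusion, use one and record the check. If only one recovers the loops, publish both results and do not claim that the population lacks the layout.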